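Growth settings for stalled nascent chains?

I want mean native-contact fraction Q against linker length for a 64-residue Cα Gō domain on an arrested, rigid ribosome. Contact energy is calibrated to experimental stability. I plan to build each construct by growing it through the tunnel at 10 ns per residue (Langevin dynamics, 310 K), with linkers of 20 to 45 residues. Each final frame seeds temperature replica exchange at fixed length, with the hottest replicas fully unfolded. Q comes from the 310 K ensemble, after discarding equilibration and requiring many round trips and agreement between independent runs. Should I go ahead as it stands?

The setting that catches the eye is 10 ns per residue, which is vastly faster than translation, even allowing for accelerated coarse-grained dynamics. Chains will probably finish growing out of equilibrium. That would matter if you were reading folding from the growth trajectories, but your ribosome is arrested and your target is an equilibrium average at fixed length. Growth only supplies starting coordinates, so the issue is whether anything from them survives into the sampled ensemble.

The best candidate is a geometric trap, such as a chain folded prematurely in the vestibule or caught against the rigid surface. Your hottest replicas unfold completely, and a 64-residue domain has little scope for persistent entanglement once unfolded. Many round trips, discarded equilibration and agreement between independent runs are the right evidence that this memory has gone. Slower growth would buy you nothing further.

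Next is whether heating contaminates the answer. The ribosome cannot melt, the chain stays tethered, and properly accepted exchanges preserve the Boltzmann distribution at 310 K. Gō temperatures can be arbitrary, and overly strong contacts could make the domain fold at too short a linker, but you have calibrated the contact energy to experimental stability. That anchors the balance between folding and confinement as well as this kind of model reasonably can.

Then there is Q itself. It has a nonzero floor from local contacts and levels off once the domain is folded, so expect a roughly sigmoidal curve. An intermediate value may represent a mixture of folded and unfolded chains. Neither feature is a problem when mean Q is exactly what you want. Linkers of 20 to 45 residues should also span the interesting region, since the tunnel holds roughly 30 extended residues and a small domain can begin folding near its mouth.

Yes, go ahead as it stands. With the convergence requirements you already have, I would be very surprised if the growth rate left any mark on the curve.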